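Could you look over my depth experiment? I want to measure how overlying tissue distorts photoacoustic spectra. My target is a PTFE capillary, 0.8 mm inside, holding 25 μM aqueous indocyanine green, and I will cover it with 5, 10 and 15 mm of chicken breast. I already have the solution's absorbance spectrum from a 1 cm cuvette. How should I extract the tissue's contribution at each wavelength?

The natural move is to divide each buried spectrum by the cuvette spectrum. That would blame the chicken for changes made by the capillary. ICG in water sticks to PTFE and appears to aggregate, so even an uncovered target may peak some 20 nm too red, with a relatively stronger short-wavelength band. Evidence for that size is thin, so begin without tissue.

Place matching capillaries of dye, water, copper sulfate and nickel sulfate under uniform light. Give the salts the dye's peak absorbance and measure their cuvette spectra. Examine the slices before extracting numbers. Solid sulfate discs next to an ICG ring implicate adsorption, while three rings suggest the detector or reconstruction.

Average over each full capillary, including its wall, and remove background. At every wavelength, multiply by copper's absorbance over copper's signal. Corrected nickel should follow its cuvette curve. If it does and ICG departs, your target is altered before any tissue is added.

In that case, use nickel as the buried target, and divide its buried spectra by its uncovered spectrum.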